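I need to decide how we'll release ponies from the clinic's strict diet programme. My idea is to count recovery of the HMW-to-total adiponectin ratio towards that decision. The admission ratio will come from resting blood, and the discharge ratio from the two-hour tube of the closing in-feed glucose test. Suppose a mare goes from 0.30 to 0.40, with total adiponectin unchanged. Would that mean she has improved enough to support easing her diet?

It wouldn't show that she had improved at all. With total unchanged, going from 0.30 to 0.40 means HMW has risen by a third. Across horses and ponies, median HMW is roughly 20–50% higher two hours into this test, while total shows no detectable change. She could have been at 0.30 that very morning, and I'd be relaxing her diet on the strength of when I took the blood.

Could I divide the discharge figure by something like 1.35? No, because individual responses differ and about a third of animals don't rise. If she is one of those, I would erase a real gain. If she rises steeply, I would still flatter her. One post-meal value can't tell me which she is.

So the discharge procedure needs these steps.

1. I'll have hay and concentrates withheld for three hours at admission and at every later assessment.
2. On the closing test day, I'll draw blood before the meal is offered.
3. I'll measure both HMW and total adiponectin in that tube, divide the first by the second, and compare the answer with the resting admission ratio.
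4. I'll still take the two-hour sample for her insulin and glucose responses, which belong in the diet decision in their own right.
5. If a pony reaches review with only a post-meal ratio, I'll look for stored pre-meal plasma or bring her back for a resting draw. If neither is possible, I'll write that the effects of diet and sampling cannot be separated, and give the ratio no weight.

A move from 0.30 to 0.40 between two resting samples would be worth considering alongside her insulin response and clinical condition. I'm adding the pre-meal tube to the discharge form, and only resting ratios will count.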